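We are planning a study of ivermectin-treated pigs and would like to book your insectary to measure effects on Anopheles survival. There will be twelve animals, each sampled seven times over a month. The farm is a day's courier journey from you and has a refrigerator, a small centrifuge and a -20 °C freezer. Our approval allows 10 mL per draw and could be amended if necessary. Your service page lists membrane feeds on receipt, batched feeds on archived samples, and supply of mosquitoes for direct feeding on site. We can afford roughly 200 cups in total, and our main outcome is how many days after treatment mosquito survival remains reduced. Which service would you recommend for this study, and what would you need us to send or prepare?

I would book batched feeds on archived plasma. Ivermectin keeps well frozen, and we can test each pig's whole series on one mosquito cohort, so batch differences won't masquerade as fading efficacy. Feeds on receipt are better for quick interim results, and direct feeding for capturing skin exposure, but both need different cohorts across dates.

Your 10 mL limit is enough. Collect into lithium heparin, spin within two hours at about 1,500 g for 10 minutes, and freeze the plasma at -20 °C in four roughly 1 mL aliquots, protected from light. That covers two feeds, a drug assay and a spare. Ship on dry ice early in the week, with pig IDs, weights, dose, route and sampling times.

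We would add fresh, compatible red cells from untreated pigs to 40%, giving 0.6 times the plasma concentration. Ivermectin in plasma alone can kill more or fewer mosquitoes than the same concentration in blood, depending on the Anopheles species, which could distort your duration estimate.

Two cups per sample uses 168 cups, leaving 32 for a pilot, controls and repeats. Plan on about 30 females per cup, following engorged ones for ten days, and define reduced survival beforehand.

For an injection, sample before dosing and on days 2, 7, 10, 14, 21 and 28. Shift these earlier for oral dosing.

Please send some untreated plasma and chilled whole blood before you dose, so we can check feeding, survival and whether reconstituted and whole blood kill equally at a partly lethal concentration. Also confirm that the pigs have had no recent avermectins or insecticides.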